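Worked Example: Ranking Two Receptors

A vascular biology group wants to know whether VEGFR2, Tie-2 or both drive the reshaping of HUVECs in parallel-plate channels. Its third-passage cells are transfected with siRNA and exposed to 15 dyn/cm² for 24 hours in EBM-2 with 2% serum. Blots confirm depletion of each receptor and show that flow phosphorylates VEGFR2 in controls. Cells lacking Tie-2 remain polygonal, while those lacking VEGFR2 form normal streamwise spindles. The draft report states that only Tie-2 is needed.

The statement is too broad, because the choice of basal medium can decide the VEGFR2 result. In low-serum EBM-2, the receptor is phosphorylated by shear, yet depleting it leaves remodeling intact. In M199, depletion compromises both orientation and elongation. Tie-2 is necessary in each, so a successful Tie-2 control does not show that the conditions can reveal a need for VEGFR2. The group should proceed as follows.

1. Prepare control, VEGFR2 and Tie-2 knockdown cells from the same donor. Seed them on fibronectin at 100,000 cells/cm² and culture them for 48 hours in EGM-2.
2. Assign each group to both EBM-2 and M199, each containing 2% serum and antibiotics. This is the decisive step, since it varies the base alone. Make the change four hours before flow.
3. Apply 15 dyn/cm² for 24 hours. Inspect the Tie-2 knockdown channels, which may shed a few cells in low-serum M199.
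4. Stain VE-cadherin and fit ellipses to more than 500 cells, drawn from five or more fields in every channel.
5. Record each channel's elongation (major axis/minor axis), parallel fraction and perpendicular fraction.
6. Repeat with further donors, test the interaction of medium with knockdown, and use the estimated effects to size the definitive experiment.

If the only goal is to detect VEGFR2 dependence, a richer alternative is M199 with 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin, run at 12 dyn/cm². Comparing that mixture with low-serum EBM-2 would, however, confound the base with its additives. Adding VEGF to EBM-2 is not an established substitute.

A defect confined to M199 should be reported as a medium-dependent requirement. The paired design matters because independent confirmation of this effect is lacking and its cause is unknown. Neither medium establishes what happens in an intact vessel.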